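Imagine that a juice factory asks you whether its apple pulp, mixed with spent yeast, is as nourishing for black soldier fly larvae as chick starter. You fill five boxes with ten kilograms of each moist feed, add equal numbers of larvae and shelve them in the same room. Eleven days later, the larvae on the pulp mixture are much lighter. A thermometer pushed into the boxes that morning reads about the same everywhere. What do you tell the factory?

You tell them that the mixture yielded smaller larvae under these conditions. If they only want yield in this setup, that will do. But they asked about nourishment, and you don't know the earlier temperatures. Wet, unsterilised feed heats itself. Some feeds peak early, probably through microbes, and others warm late as the larvae grow. Boxes can differ by over 20 °C and still finish alike. Overheating can make a good feed look bad, while gentle warmth can flatter one.

So run it again. First, and above all, measure the core temperature of every box at least daily from setup. Take pH too, as it can also drift apart. Check the edges and see where the larvae gather, because they may leave a hot centre.

Second, weigh a sample every day. Growth in percent per day is 100 times the natural log of the later weight over the earlier weight, with the result divided by the days between them.

Third, graph temperature, pH and growth together. How high is each peak, when does it come, and how long does it last? Test the diet-by-time interaction, treating boxes as your repeatedly measured units.

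Fourth, look for slower growth during or after heating, and count survivors. Lethal air temperatures of roughly 37 to 44 °C are not core limits, so total the time above several thresholds.

Fifth, if the histories differ, report the effect of the feed together with the conditions it produced. When just one diet runs hot, a temperature covariate won't reliably separate them.

Sixth, test heat itself. How much weight it costs is not established, and indigestible fibre could also stunt larvae. Rear both diets with and without cooling, keeping ration, moisture and density fixed, and confirm that the cooled curves agree. A smaller weight gap points to heat.

Remember that heating depends on batch size, depth and aeration. If your own curves stay together throughout, this worry fades.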